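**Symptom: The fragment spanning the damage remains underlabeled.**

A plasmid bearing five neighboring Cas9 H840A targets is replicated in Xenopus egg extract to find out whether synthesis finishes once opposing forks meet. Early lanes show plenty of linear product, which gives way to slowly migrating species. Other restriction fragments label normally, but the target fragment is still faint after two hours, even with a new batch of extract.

Each collapse leaves one daughter intact, so a collapsed fraction f gives about 1 − f/2 of the control signal with no repair at all. Only an excess demonstrates completion, whatever happens to the linear band.

**Likely cause:** Stacked Cas9 targets can pin synthesis at this floor, perhaps because the enzyme stays bound. The mechanism is uncertain, and intermediate target numbers are untested.

**Remedy:** Replace the substrate. If Cas9 is essential, keep one target, include a nuclease-dead control, and allow about six replicates for scatter.

Otherwise, interleave five same-strand Nb.BsmI sites with six tet operators in 23 bp repeats. Nick, gel-purify, and prebind Tet repressor for an hour to inhibit resealing. Add repressor to the extract too, omitting it entirely from the control.

**Verification:** Obtain f = 2L/(L + C) from early, undigested linear (L) and circular (C) monomers. Phenol–chloroform extract at two hours and digest. Normalize the spanning fragment, including slightly shortened forms, to a reference fragment and the control reaction. Compare it with the floor, corrected for replication efficiency.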